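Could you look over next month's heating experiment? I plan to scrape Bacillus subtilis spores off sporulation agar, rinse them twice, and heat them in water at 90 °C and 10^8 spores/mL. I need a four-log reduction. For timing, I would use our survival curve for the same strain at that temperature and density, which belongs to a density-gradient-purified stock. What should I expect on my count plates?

Expect more colonies than that curve predicts. Under these conditions, crude plate-grown B. subtilis spores die more slowly than purified ones, even from a single harvest, so your twice-rinsed suspension may fall short of four logs. The reason is unknown, and there is no established factor for stretching the time.

Set aside several days to measure the gap, plus about a week for full purification. Grow two independent harvests and divide each into a twice-rinsed portion and a gradient-purified portion, writing down both procedures. Give the portions equal preheating, storage time and starting viable counts. Heat them side by side in water at 90 °C, sampling until each has dropped four logs. Read those times straight off the plots, since survival curves can bend.

If the times agree well within your safety margin, one curve will serve. If the harvests disagree, follow the slower curve while you test more. If the rinsed spores lag by more than replicate variation, start by fixing your rinse procedure and taking the hold from their curve, then confirm four logs in the real experiment.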